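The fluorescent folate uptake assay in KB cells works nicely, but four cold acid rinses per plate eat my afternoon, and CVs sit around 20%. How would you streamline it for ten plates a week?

I would try two acid rinses in a 96-well format, since repeated handling probably drives both the workload and the scatter.

1. Compare one, two and four rinses on cells labelled on ice, and keep the fewest that reach the same background.
2. Use a multichannel or gentle plate washer, with fixed contact times of about a minute, then rinse once with PBS.
3. Lyse in the plate at a consistent pH, around 8 for fluorescein, and normalize to protein to correct for cell loss.
4. Freeze the lysates and read them together, keeping ice and excess folate controls on every plate.

If cells are lifting, coat with poly-D-lysine. With a fluorescein label, trypan blue quenching could replace stripping altogether, provided a bottom-read trial on live cells matches your current assay.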